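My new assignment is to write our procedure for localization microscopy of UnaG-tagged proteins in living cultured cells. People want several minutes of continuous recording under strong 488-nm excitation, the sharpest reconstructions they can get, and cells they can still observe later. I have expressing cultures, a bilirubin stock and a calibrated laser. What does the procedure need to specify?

A quick attempt in air-equilibrated medium would miss many molecules and could report stationary structures that the laser itself had frozen. UnaG does go dark by photo-oxidation, but it keeps blinking with an oxygen scavenger, switching off about five times more slowly and emitting more photons each time. Scavenger plus bilirubin also protects cells, so that pairing is my central requirement.

First, I'll prepare phenol-red-free, high-glucose DMEM containing 2% w/v glucose and 75 mM HEPES at pH 8, to absorb the acid the enzyme generates.

Second, at the last moment, I'll add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3–1 µM, starting at the bottom for endoplasmic reticulum. I need no thiols, ascorbate or ultraviolet activation.

Third, I'll image in a generous volume near 300 W/cm² for no more than 15 minutes, then restore growth medium.

Fourth, I'll set density through bilirubin and light. Per second, k_on ≈ 0.12 × bilirubin in µM, and k_off ≈ 0.02 × intensity in W/cm², compared with 0.10 × intensity in air. The fluorescent fraction, k_on/(k_on + k_off), comes to about 0.6% at 0.3 µM and 300 W/cm². Overlapping spots call for less bilirubin first, since letting air in sacrifices photons.

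Fifth, I'll choose the exposure. Frames longer than 150 ms should gather roughly 1,200 photons per event, allowing around 12 nm precision for immobile molecules. Shorter frames cost precision, and one-second reconstructions need high-density analysis. Counts should drop by about half and level off.

Finally, I'll compare photon counts with and without the enzymes, and follow lit and unlit cells for several hours, scoring internal movement, shape and viability staining. I expect hours of survival, but support comes only from Cos7 under epi-illumination and doesn't establish normal physiology. Other cells, larger doses or longer follow-up need fresh validation, and oxygen-dependent processes may be unsuitable.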